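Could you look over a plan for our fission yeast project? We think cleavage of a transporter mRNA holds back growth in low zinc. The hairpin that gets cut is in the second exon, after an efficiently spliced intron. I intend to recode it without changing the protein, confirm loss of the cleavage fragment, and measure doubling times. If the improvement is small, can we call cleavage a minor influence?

Most people would trust the recoded strain once the fragment vanished. In budding yeast BDF2, however, a synonymous edit removes detectable Rnt1p cleavage product while creating a functioning 3′ splice site, and rescues cells lacking BDF1 in 0.6 M NaCl less than deleting four codons does. Whether fission yeast shares this behaviour is not established, but your hairpin does follow a usable 5′ splice site. Build a small in-frame hairpin deletion too, and compare doubling times at a zinc level giving clear, unsaturated rescue. Accept the recoded strain's answer if the two match.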